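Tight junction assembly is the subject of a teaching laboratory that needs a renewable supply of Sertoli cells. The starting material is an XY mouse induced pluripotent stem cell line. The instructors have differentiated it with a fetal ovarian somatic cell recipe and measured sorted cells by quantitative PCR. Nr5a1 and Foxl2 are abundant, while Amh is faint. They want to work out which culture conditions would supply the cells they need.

Nr5a1 reports gonadal identity, while Foxl2 and Amh report which sexual fate the cells took. Gonadal induction has therefore worked, and the early steps should stay. WNT signaling favors the ovarian branch, so it follows that WNT should be inhibited afterward. On day 4, supply 20 μM IWR1 with 20 ng/mL BMP4 and 2 ng/mL FGF9, preferably in 10% KnockOut Serum Replacement. Embryology might suggest removing BMP4 too, but Sertoli-like cells form with it present. This recipe comes from embryonic stem cells, so verify that Amh rises and Foxl2 falls in this line around day 8.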